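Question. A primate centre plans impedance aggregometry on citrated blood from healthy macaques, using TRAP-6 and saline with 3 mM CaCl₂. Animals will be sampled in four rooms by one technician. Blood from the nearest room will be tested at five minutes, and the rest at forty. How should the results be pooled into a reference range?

Model answer. One recipe is being applied to samples in unlike states. Those it suits least will seem inherently weak, just as certain eggplant genotypes seem incapable of forming embryos until given a different culture medium.

Here the samples differ in age. The nearest animals may read falsely low, dragging down the lower limit.

In human citrated blood, calcium diluent improves rested TRAP responses but runs about 30% below that level at five minutes, when plain saline is already at full strength and appears superior. The cause is unknown, and macaques may differ. Before pooling, test split samples from several animals in both diluents at five and forty minutes. Then hold every room's blood to forty minutes, and build the range with whichever diluent performs better there.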